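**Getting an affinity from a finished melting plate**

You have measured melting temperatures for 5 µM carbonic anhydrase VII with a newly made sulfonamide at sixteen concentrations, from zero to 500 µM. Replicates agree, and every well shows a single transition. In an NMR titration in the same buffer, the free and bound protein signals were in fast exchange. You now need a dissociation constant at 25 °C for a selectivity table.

Most people would first fit all the doses to an equilibrium ligand-depletion model, and that is the right choice here.

It goes wrong with certain reversible picomolar binders whose Tm jumps at one equivalent and then stops changing. Sluggish dissociation is the suspected, unproven reason. Fitting the level region exaggerates Kd, so those curves are anchored at the first saturated dose and checked at a pH that weakens binding. Fast exchange by NMR means your compound comes off in a small fraction of a second, far faster than the plate heats. Follow the routine procedure.

1. Convert temperatures to kelvin and concentrations to molar units. Use the active enzyme concentration for Pt and each total compound concentration for Lt.

2. Average the compound-free wells to obtain the baseline melting temperature, T₀.

3. Obtain the unfolding enthalpy ΔHu, unfolding heat capacity change ΔCp and binding enthalpy ΔHb for your conditions. Keep them constant during fitting.

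4. Describe unfolding with these expressions, where R is the gas constant:

   ΔGu(T) = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

   Ku(T) = exp(−ΔGu/RT)

5. Link binding at any temperature to its value at 25 °C:

   Kd(T) = Kd(298.15) exp[(ΔHb/R)(1/T − 1/298.15)]

6. Choose a starting Kd and solve the following numerically for the predicted Tm at each dose:

   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

7. Vary Kd(298.15) to minimize the squared differences between predicted and measured Tm across all sixteen concentrations. Keep the high doses, since they carry useful information about a rapidly exchanging ligand.

8. Overlay the model on the data and confirm that the residuals show no trend.

9. Enter Kd in your table with the pH and temperature, allowing about twofold uncertainty when comparing isoforms.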